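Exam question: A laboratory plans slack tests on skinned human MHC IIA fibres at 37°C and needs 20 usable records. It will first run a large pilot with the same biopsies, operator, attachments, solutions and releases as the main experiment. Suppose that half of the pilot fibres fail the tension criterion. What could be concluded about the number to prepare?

Model answer: Heavy losses are being forecast from earlier experience. Such forecasts mislead when the earlier procedure stresses specimens differently from the intended one. Applied to tiny sinusoidal oscillations, with glutaraldehyde-fixed ends and a first activation at 15°C, this figure would be about ten times too high. Under those conditions only about 5% of IIA fibres are excluded after three minutes at 37°C, probably because mechanical damage is slight.

That error requires a change of procedure, and here there is none. The pilot matches the main experiment in tissue, handling and length changes, so its failure rate applies directly. The laboratory should plan on about 20/0.5, or 40 fibres.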